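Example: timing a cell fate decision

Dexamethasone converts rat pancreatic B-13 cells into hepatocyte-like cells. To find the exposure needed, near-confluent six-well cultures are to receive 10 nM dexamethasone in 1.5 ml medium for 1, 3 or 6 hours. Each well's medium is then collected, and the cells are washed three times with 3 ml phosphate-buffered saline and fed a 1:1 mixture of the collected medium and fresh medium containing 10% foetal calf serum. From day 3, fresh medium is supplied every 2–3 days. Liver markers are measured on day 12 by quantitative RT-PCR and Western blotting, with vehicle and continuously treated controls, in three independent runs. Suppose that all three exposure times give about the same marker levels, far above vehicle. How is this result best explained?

My first thought is that an hour of steroid commits the cells and longer exposure adds nothing. But if that turned out to be wrong while the vehicle and continuous controls behaved perfectly, where would the error be? Neither control tells me whether a pulse actually ended, so I need to follow the dexamethasone.

Could it survive the washes? Three 3 ml washes should dilute the residual liquid many thousandfold. Some steroid will stay inside cells or bound to receptor, but that should decline over hours in clean medium, so it seems a minor source.

Then I reach the refeeding. The collected medium is the dosing medium, and half of the new feed is made from it. Dexamethasone is stable in culture, and a few microlitres of cells are unlikely to remove much from 1.5 ml within six hours. I am therefore putting roughly 5 nM straight back onto the washed cells. That is around the concentration needed for substantial glucocorticoid receptor occupancy, and only twofold below the intended dose. It would have to fall by something like another ten- to hundredfold before I could ignore it. The vehicle wells get their own steroid-free medium back, so they still look clean.

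I think the similar marker levels are best explained by all three groups receiving almost the same treatment: a few hours at 10 nM, followed by about 5 nM until day 3. The result suggests that roughly three days of exposure is enough to give liver markers on day 12, but it cannot tell me whether 1, 3 or 6 hours would be. I would repeat it, refeeding with fresh medium or, if conditioning matters, medium from parallel cultures that never saw steroid. I would also put the original 1:1 mixture on untreated cells until day 3, expecting it to convert them without any pulse.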